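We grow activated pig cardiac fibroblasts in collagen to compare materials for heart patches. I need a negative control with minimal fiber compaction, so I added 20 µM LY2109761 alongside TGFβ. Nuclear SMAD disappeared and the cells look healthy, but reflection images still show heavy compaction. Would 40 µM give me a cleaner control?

Your 20 µM is already about ten times the dose that suppresses remodeling in dermal fibroblasts. At that level, LY2109761 can itself drive compaction through MEK–ERK despite absent SMAD signaling and good viability, so try less.

Pig heart cells may have a different window. Measure compaction at 0, 0.25, 0.74, 2.2, 6.7 and 20 µM in equal DMSO, omitting TGFβ from a duplicate set. For your control, take the lowest concentration that blocks SMAD and TGFβ-induced compaction while leaving the drug-only gels no more compacted than vehicle.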